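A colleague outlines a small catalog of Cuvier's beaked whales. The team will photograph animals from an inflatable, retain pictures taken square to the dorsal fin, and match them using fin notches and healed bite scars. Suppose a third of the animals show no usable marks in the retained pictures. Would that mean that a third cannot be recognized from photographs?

An animal is scored as unmarked when no retained picture shows a mark, so that fraction reflects the screening as well as the skin. In Rice's whales, depressed cookiecutter scars can stand out in oblique frames that fin rules reject. For beaked whales, this is a risk to check. Have two examiners inspect the rejected pictures of the supposedly unmarked animals. If readable scars appear, restore those frames, requiring agreement, one conspicuous feature and multiple body marks for plain-finned matches. Report the fraction after that check.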